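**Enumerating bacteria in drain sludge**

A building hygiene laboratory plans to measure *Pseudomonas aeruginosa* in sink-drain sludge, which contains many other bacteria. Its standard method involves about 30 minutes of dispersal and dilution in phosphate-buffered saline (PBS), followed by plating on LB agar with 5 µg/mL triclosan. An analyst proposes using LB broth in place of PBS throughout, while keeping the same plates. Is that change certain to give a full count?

No. Handling in LB preserves triclosan counts for pure cultures, but its benefit in mixed samples has not been established.

The concern behind the proposal is sound. Broth-grown *P. aeruginosa* handled in PBS forms fewer colonies on LB-triclosan agar, despite its resistance and for unknown reasons. Cultures lose roughly a quarter to four-fifths of their count, depending on strain. Sludge counts could also be too low, although the size of any loss there must be measured.

The default for PBS-handled material is Vogel–Bonner minimal (VBM) agar without triclosan. Its ability to hold back drain organisms needs checking, so plate uninoculated sludge and identify what grows, remembering that sludge may already contain *P. aeruginosa*.

To evaluate the analyst's proposal, process spiked sludge in both PBS and LB in three independent runs, working promptly because LB permits growth. Plate complete dilution series on both agars, looking for matching counts that fall tenfold per step. Adopt LB processing only if it brings triclosan counts into line with VBM counts. Otherwise, use VBM, provided that it suppresses the background.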